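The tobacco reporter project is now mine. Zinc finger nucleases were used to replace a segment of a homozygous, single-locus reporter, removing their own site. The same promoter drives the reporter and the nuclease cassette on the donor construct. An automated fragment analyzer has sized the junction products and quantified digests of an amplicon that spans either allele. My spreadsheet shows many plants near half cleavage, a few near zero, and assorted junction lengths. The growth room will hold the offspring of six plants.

Ordinarily I would filter for half cleavage and an exact junction, but that could fill the room with plants that pass on no replacement. The promoter in our nuclease cassette lets the donor recombine with itself or a second copy, recreate the junction and insert anywhere. Controls for PCR template switching would look clean because the molecule really exists in the plant. Chimerism or ectopic targeting could also give me an apparent heterozygote.

What I most want is a sign that the nucleases worked hard and early. Near-zero cleavage is my best available sign, since it means both sites are gone, possibly one by replacement and one by end joining. I must also leave the size filter off. Although a long junction may be donor within donor, it may be a targeted event with one end-joined side.

First I will align the primers to the complete construct, because lying outside the homology arm does not make a primer unique. Next I will make sure the untransformed reporter line digests to completion and bin each plant's cut-to-total signal near 0, 50, 75 or 100%. Resistant plants with any junction get the first places, half-cut plants fill the remainder, and the others rank last.

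I will self the six and sample twelve seedlings apiece. With 1 − 0.75^n, that gives a 97% chance of at least one replacement homozygote from a nonchimeric heterozygote. Suspected chimeras need more.

I am looking for seedlings that keep the junction but fail a PCR specific to the original allele, and whose spanning product sequences as purely donor-derived. Junctions that segregate independently of the reporter are elsewhere. Finalists get DNA blots and long-range PCR at both ends.

I cannot promise a success rate. This ordering has only narrow support, and end joining can remove both sites unaided, so I will track which digest classes actually transmit.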